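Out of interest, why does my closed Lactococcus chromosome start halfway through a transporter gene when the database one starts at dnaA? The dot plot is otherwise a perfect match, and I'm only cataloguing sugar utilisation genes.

Your chromosome is a circle, and the assembler had to cut it somewhere to write it out as a line of text. That point is essentially arbitrary, and yours happened to fall in a transporter gene. Database genomes are usually rotated afterwards to begin at dnaA, a convenient landmark near the replication origin. Nothing is wrong with your assembly.

It does have one consequence for your catalogue. The transporter is now split between the two ends of the file, so the annotation may report two partial genes, call it a pseudogene or miss it. If it belongs to a sugar PTS or ABC system, an intact pathway could look broken, and its operon will be split too.

I'd rotate the chromosome with Dnaapler, which finds dnaA and sets the start and strand for you, then annotate again. The transporter should come back in one piece, and the dot plot should become a single diagonal. If the gene still looks frameshifted, check the reads across the old join, where a few bases occasionally get lost or duplicated.

Include any plasmid contigs in your catalogue as well, since Lactococcus often carries its lactose utilisation genes on a plasmid.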